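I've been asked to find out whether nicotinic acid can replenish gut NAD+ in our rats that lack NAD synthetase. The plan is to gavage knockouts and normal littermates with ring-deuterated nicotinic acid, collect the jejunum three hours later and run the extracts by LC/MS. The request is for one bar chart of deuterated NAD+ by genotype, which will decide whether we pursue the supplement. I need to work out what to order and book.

The decision depends on whether the gut gains NAD+, but that chart would show only how much NAD+ carries the ring we supplied. Those can differ. In mouse intestine without the synthetase, labeled nicotinic acid raises unlabeled NAD+. I don't know whether rats do this, so I need a design that would catch it before we discard a useful supplement.

The main addition is a saline group for each genotype. Without one, I couldn't tell extra unlabeled NAD+ from what was already there. I also need tissue weights and standard curves to get absolute amounts, and acquisition from M+0 through M+4, corrected for natural abundance.

Within each genotype, I'll subtract the saline mean from the dosed mean for unlabeled, labeled and total NAD+, with confidence intervals. A flat total means no detectable gain. A mostly labeled gain means the requested chart is adequate. A mostly unlabeled gain means I report pool sizes, without naming an enzyme from the pattern.

I'll book four groups and base our recommendation on the change in total NAD+.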